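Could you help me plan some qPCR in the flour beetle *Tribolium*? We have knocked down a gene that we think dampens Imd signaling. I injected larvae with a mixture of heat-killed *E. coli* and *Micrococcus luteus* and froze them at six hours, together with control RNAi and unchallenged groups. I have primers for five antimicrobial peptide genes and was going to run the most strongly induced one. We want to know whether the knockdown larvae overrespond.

Test all five before committing your samples, because strong induction does not guarantee sensitivity to excess signaling. In *Drosophila*, six hours into a heavy *Providencia rettgeri* infection, Diptericins can entirely miss a lost negative regulator that *Attacin D* exposes. With your mixture, however, even fly *Attacin D* takes Toll input, which can conceal loss of a repressor of Relish-only transcription. Reports from fly labs are mixed, and beetles may differ, so establish this locally.

1. Apply your exact challenge after knocking down Relish and, separately, Toll signaling. Favor transcripts that lose induction only in the first case.
2. Deplete an established Imd inhibitor, if you have one, and keep transcripts that climb above challenged controls.
3. If none climbs, dilute the challenge to look for a ceiling, or try other genes.
4. Measure your chosen transcript as 2^(−ΔΔCt), normalized to a reference gene and challenged control RNAi larvae. Include both unchallenged groups.
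5. Confirm any increase with a nonoverlapping dsRNA.

If every candidate needs both pathways, treat a negative result as inconclusive.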